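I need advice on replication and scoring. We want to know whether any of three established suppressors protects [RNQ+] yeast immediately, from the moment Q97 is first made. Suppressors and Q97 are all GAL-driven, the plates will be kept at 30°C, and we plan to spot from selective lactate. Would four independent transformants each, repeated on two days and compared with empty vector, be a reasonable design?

Yes, though I did pause over the protector and the threat being induced together. That arrangement penalizes anything that acts slowly, and it misleads when the aim is to find every gene capable of rescue. Even Hsp104 can give scattered colonies that way, despite rescuing evenly after overnight galactose, probably as Rnq1 seeds dwindle.

You, however, are asking about protection from the outset. A suppressor that needs a night to take effect ought to score poorly, so direct spotting is the appropriate test.

Make the transformants freshly from one stock, match their time in lactate, and spot equalized tenfold dilutions on galactose and glucose. Treat each transformant as a replicate, and score the furthest dilution showing uniform growth relative to the vector on the same plate.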